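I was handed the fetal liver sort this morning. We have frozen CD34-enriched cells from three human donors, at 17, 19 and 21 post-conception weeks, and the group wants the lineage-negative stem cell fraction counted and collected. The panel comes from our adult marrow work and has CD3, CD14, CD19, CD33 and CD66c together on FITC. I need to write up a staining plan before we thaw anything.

What would that FITC gate throw away? From marrow, I think of CD66c as marking a small granulocyte-committed tail. In liver at these ages, though, it is widespread on CD34+ cells, as is CD33. Either could label most of my sample, and with five antibodies in one color I could never tell which was responsible.

So I need a pilot with each lineage antibody in a separate channel, alongside CD34, CD38, CD45RA, CD90 and CD49f. I will block Fc receptors and take thresholds from fluorescence-minus-one tubes of fetal cells, since the biggest peak may itself be positive. Adult blood mononuclear cells will serve only as a brightness reference.

The number I need for each donor is the share of CD34+CD38−CD45RA−CD90+CD49f+ cells that each exclusion would remove. CD66c and CD33 stay out of the dump unless that share is negligible. I will decide how much to thaw once I know the smallest gate.

The evidence for this pattern is only qualitative, so I need my own percentages. I also cannot call the positive cells committed, or able to engraft, without functional tests.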